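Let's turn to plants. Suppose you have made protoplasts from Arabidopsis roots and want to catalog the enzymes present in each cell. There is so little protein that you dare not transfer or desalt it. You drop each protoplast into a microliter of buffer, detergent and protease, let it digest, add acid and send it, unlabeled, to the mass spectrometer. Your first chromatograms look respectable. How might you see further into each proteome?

Think about what happens to cysteine in that droplet. Nothing opens its disulfides or stops new ones forming, so its peptides go unidentified. Full reduction and alkylation would bring extra handling and side reactions. But why do we cap thiols? We cap them to prevent reoxidation, and your final acid already suppresses that.

So reduce, and skip the cap. Start with 1 mM fresh dithiothreitol, or DTT, right in the mix, alongside 100 mM TEAB at pH 8.5. Use 3 ng/µL trypsin with half as much Lys-C for more complete cutting. Just 0.01% dodecyl maltoside can suffice. After two covered hours at 50 °C, acidify immediately to pH 2 and chill. Tell your software that cysteine is unmodified, or it will look for the wrong masses. If those peptides will ever return to neutral or basic pH, you do need to alkylate.

Will roots benefit? Experience across labs is uneven, so find out. Put similarly sized protoplasts into 0, 0.5, 1 and 2 mM DTT, randomize injections and search each independently. Take the lowest dose where cysteine identifications level off without harming totals or cleavage.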